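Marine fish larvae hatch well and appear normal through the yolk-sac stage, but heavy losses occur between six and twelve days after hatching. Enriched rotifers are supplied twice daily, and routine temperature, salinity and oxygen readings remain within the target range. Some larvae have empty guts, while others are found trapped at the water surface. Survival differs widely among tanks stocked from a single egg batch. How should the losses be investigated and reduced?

The likeliest cause is failed first feeding, compounded by surface trapping during swim bladder inflation. Compare 20 larvae from good and poor tanks daily from mouth opening, checking guts an hour after feeding and swim bladder inflation.

Empty guts suggest inadequate prey or visibility. Maintain 5 to 10 suitably small rotifers per mL with more frequent feeds, add greenwater and provide even light, starting around 500 to 1,000 lux.

For trapping, soften aeration and avoid bright spots that draw larvae upwards. Skim oily films during inflation, and rinse enriched rotifers. Match lighting and flow to the best tank.

If well-fed larvae still die, check ammonia and gas supersaturation, and culture larvae and rotifers for Vibrio. Abnormal swimming warrants nodavirus testing. Trial changes in at least three tanks each.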